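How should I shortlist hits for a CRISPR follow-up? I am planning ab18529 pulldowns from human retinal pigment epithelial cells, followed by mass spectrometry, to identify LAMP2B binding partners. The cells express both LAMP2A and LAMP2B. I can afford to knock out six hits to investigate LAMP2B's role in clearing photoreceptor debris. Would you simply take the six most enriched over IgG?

Check what you captured before ranking anything. That antibody precipitates substantial LAMP2A from human cell lysate and may well do so in retinal cells. Enrichment over IgG cannot tell you whose partner a hit is, and shared LAMP2 peptides cannot identify the isoform.

Add a parallel anti-LAMP2A pulldown, and blot the input and all eluates specifically for LAMP2A. If your ab18529 eluate contains more than the IgG eluate, leave shared hits unassigned and try repeating in cells lacking only LAMP2A. Spend knockouts on shared hits only if they persist there above background.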